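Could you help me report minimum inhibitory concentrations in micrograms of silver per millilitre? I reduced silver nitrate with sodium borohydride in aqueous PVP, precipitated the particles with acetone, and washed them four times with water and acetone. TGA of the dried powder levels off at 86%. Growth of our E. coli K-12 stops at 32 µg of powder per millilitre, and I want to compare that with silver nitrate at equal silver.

Measure the silver directly before converting. Multiplying 32 by 0.86 gives 27.5 µg/mL, but that is only an upper bound. Borohydride becomes sodium borate, which acetone can bring down with the particles at every wash. Heating dehydrates this salt and leaves it in the pan, where it gets counted as silver.

1. Digest a weighed portion of the tested batch in nitric acid.
2. Measure silver by plasma emission or atomic absorption, and divide by the portion's mass to obtain the fraction w.
3. Report the inhibitory concentration as 32 × w µg Ag/mL. Multiply the silver nitrate concentration by 0.635 to put it on the same basis.
4. If w is clearly below 0.86, analyse for boron and sodium. Agreement would support a residue of pure silver.

Using the residue could make your particles look less potent per unit of silver than they are. The true silver level might be a sixth or so lower, although evidence on the size is thin and only your own assay can settle it.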